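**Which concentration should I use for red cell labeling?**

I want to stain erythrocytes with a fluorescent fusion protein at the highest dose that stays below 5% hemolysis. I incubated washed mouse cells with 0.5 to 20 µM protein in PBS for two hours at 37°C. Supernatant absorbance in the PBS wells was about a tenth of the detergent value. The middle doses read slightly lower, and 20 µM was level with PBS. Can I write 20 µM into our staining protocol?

**Best answer:** These readings cannot set your ceiling yet. Washed cells can break down in protein-free PBS, and adding protein often reduces that loss. Your dip at the middle doses suggests such protection. The return to the PBS level could then be real damage, potentially approaching a tenth of the cells, which is twice your limit.

Repeat the titration with a bovine serum albumin (BSA) partner for every dose, in identical buffer at equal molarity. Match by mass too if the proteins differ greatly in size. Include PBS and detergent wells, and take a starting sample to see how much background develops.

Convert each absorbance using 100 × (fusion − BSA) / (detergent − BSA), and list PBS separately. Choose the highest concentration up to which those values remain under 5%.

If a small excess decides the matter, check its dose dependence and compare with a second inert protein, since your fusion might just protect less than albumin. The size of this protection is poorly documented, so rely on your own PBS and BSA wells.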